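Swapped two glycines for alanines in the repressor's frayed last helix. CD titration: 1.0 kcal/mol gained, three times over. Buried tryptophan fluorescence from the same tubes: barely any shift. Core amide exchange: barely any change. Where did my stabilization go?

Most likely it stayed in the last helix. Alanine favors helix, but ordering a frayed end that is weakly coupled to the core does little for global stability. CD sees that helix, and a two-state fit credits its gain to the whole protein. A global 1.0 kcal/mol would slow the most protected amides about fivefold, and disagreement between CD and fluorescence in the same tubes argues against simple two-state unfolding.

I would check in this order:

1. Overlay the normalized curves and fit them with a shared midpoint and m-value but separate baselines. If that works, the gain was probably a fitting effect, since gradual helix melting tilts the baselines reproducibly. If it fails, add a separate helix transition.

2. Compare concentration-corrected ellipticity at 222 nm. Extra signal without denaturant supports reduced fraying. Extra signal just past the fluorescence transition suggests that the helix also persists in the unfolded state, canceling its benefit to the core.

3. Measure the helix directly, using carbon chemical shifts or fast exchange by CLEANEX-PM. If NMR is impractical, compare parent and mutant helix peptides by CD.

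For now, report core stability as essentially unchanged and the CD value as apparent. For a global gain, target helical glycines in well-protected regions with room for a methyl group, avoiding caps, and screen by fluorescence.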